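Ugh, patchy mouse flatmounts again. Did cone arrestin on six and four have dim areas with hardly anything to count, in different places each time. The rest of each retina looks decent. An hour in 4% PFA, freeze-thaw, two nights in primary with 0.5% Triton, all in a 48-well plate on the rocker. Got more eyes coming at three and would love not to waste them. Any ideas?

My bet is uneven antibody access, from retinas folding, sticking to the plastic or riding out of the liquid. A 48-well plate mixes poorly on a rocker. For three o'clock, keep your fixation and change the handling:

- Make four relieving cuts before staining, and remove the vitreous and any clinging pigment epithelium without touching the outer surface.
- Put one retina per well in a 24-well plate with about 500 µl, photoreceptors up, and check that it moves freely. A 2 ml round-bottomed tube also works. Seal against evaporation.
- Keep the Triton and give the primary three nights at 4 °C. Use the same volume and mixing for the secondary.
- Skip freeze-thaw on one eye of each pair, since cones rarely need it and it can damage them. Equilibrate the others in 30% sucrose first.

Before the eyes arrive, look at a dim patch with DIC or a lowered condenser. An intact carpet of inner and outer segments supports poor access, while a torn or bald surface means dissection or freezing damage. If refocusing brings the cones back, the mount is just uneven, so remount it photoreceptors up with spacers.

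If the cones are still there, float off the four patchy retinas and repeat both antibodies in the larger volume. They may well be countable.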